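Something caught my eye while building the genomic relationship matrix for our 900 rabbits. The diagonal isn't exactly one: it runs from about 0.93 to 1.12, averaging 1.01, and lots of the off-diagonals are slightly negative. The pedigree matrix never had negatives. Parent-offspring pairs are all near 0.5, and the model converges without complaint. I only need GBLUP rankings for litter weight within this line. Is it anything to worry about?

No, that's what a healthy genomic relationship matrix looks like, and you can go ahead with your rankings.

The negatives appear because genotypes are centred on allele frequencies, usually those of your own animals. Relationships are then expressed relative to the line average, so the off-diagonals average about zero, and a negative value just means two rabbits are less alike than a typical pair. Pedigree relationships count descent from founders assumed to be unrelated, so they can't fall below zero.

The diagonal is one plus each rabbit's genomic inbreeding on that same relative scale. A range of 0.93 to 1.12 with a mean of 1.01 is ordinary, and parent-offspring values near 0.5 are good evidence that the scaling and sample identities are right.

Leave the negatives as they are, since setting them to zero discards information and can make the matrix invalid. You'd only need to align it with the pedigree matrix if you later brought in ungenotyped animals through single-step GBLUP.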